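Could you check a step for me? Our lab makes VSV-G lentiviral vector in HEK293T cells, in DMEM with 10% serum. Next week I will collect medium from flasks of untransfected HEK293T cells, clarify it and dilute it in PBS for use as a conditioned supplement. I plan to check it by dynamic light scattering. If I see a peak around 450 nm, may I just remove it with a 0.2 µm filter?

Peaks like that arise when large particles dominate the scattered light. In serum-grown VSV-G lentiviral harvest, they come from vector that clusters when serum protein is scarce relative to virus. There, filtering a PBS dilution costs about half the p24, so you would size it unfiltered and disperse an aliquot tenfold in PBS with 10% fetal bovine serum.

Your cells are untransfected, so this medium holds no vector to lose, whatever produces the peak. Pass it through the 0.2 µm filter and use the filtrate as planned.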